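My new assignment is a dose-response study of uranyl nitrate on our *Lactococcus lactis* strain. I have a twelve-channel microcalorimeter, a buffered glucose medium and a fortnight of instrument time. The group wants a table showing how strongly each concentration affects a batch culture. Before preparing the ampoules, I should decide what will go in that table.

The standard move would be to fit the exponential rise and tabulate growth rate against dose, but that would nearly miss what uranyl is known to do. In the strain where the effect is established, early growth barely responds, whereas the second heat-flow peak gets lower and arrives at less cumulative heat as the dose rises. My table needs columns for the later metabolism.

First, I'll set up vehicle controls and two doses spanning our range, all in triplicate from one small inoculum. The three spare channels can hold matching cell-free blanks.

Second, I'll let everything run until heat flow is nearly back at baseline. This matters most, because no analysis can recover a peak I never recorded.

Third, I'll subtract the blanks and integrate heat flow P from inoculation to obtain cumulative heat H, my proxy for biomass formed.

Fourth, I'll overlay P against H and note the initial slope and each peak's height and position. Lag disappears in this view, so I'll read it from the time traces.

Fifth, I'll ask whether later peaks move beyond replicate scatter and further than the slope predicts. If so, each phase gets its own entry. If the curves match, or one multiplier on heat flow makes them match, initial rate and lag cover those doses in this medium.

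Sixth, I can fit P = r0·H·(H0 − H)/(H0 − H + Hf) to each phase, leaving out transitions and late tails. Here r0 is maximal growth rate, H0 is extrapolated heat at nutrient exhaustion, and Hf grows as apparent affinity falls. I'd list all three as descriptors, since r0 and Hf can rise together and leave the initial rate unchanged.

There is no demonstrated advantage of that fit over plain peak measurements, so I'll build the table around slope, lag, peak height and peak position, then fill in the intermediate doses.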